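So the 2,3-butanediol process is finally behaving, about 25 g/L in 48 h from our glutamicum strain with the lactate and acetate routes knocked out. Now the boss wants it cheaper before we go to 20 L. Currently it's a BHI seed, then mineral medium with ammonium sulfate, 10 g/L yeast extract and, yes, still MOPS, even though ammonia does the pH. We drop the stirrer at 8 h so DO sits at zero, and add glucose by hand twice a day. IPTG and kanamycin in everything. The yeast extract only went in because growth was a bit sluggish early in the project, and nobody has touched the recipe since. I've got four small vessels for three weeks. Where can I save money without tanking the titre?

Drop the MOPS first, then go after the yeast extract and IPTG. MOPS is probably your biggest ingredient cost, and ammonia already does its job. Three weeks should allow three rounds.

1. In week one, run the current recipe against three vessels without MOPS, containing 10, 2 and 0 g/L yeast extract. Supply biotin (0.2 mg/L), trace metals and protocatechuate (30 mg/L), since the extract may be hiding a deficiency. If your medium lacks urea, add 5 g/L, filter-sterilised, to the two leaner vessels, with acid ready for an early pH rise. It is cheap and can restore growth of lactate knockouts under low oxygen, possibly because they draw less ammonia through pH control or benefit from its CO2. It may not replace the extract in your strain, and can raise succinate, so check by-products along with titre. If growth suffers, try 5 to 10 g/L corn steep liquor.

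2. In week two, run the winner against a quarter of the IPTG, no kanamycin in production, and a seed grown in mineral medium with a little yeast extract. Keep kanamycin in the seed, and check plasmid retention by plating at harvest. Omit IPTG from the seed throughout this round only if you also test that change against the control.

3. In week three, run the combined savings in triplicate against the original, judging cost per gram of butanediol.

Lower the stirrer at the OD you currently reach at 8 hours, because leaner medium may grow more slowly and switching by the clock would leave you short of cells. Keep the manual glucose additions unless sugar runs out between them.

Before going to 20 L, estimate your oxygen transfer rate and match that, since zero DO can hide very different supplies. Rising acetoin suggests too much oxygen, while slow glucose uptake with more succinate suggests too little.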